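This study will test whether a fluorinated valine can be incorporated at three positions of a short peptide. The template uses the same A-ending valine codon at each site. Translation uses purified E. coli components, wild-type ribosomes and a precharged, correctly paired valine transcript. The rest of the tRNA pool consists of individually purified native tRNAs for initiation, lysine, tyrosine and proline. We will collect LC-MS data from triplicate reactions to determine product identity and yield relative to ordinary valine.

The analysis will use standard mass confirmation and calibrated peak areas. Combining native and transcribed tRNAs causes trouble when isoacceptors carrying different amino acids compete within a codon box, where a stronger native reader can displace a transcript despite a third-position mismatch. In this pool, the transcript is the only valine isoacceptor, and none of the native elongator tRNAs matches the first two positions of its codon. No box is being divided, so we will retain the native tRNAs and wild-type ribosomes.

We will first calculate the expected mass of the triply substituted peptide, extract its ion chromatogram and confirm the three sites by fragmentation. We will also search for truncated products, which could indicate poor acceptance of the analog.

A reaction lacking the transcript will define background. A reaction with the same transcript charged with ordinary valine will serve as the reference. Each full-length peptide will be quantified against its own synthetic standard. Relative yield will be the fluorinated peptide concentration divided by the reference concentration, reported as the mean and standard deviation across replicates.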